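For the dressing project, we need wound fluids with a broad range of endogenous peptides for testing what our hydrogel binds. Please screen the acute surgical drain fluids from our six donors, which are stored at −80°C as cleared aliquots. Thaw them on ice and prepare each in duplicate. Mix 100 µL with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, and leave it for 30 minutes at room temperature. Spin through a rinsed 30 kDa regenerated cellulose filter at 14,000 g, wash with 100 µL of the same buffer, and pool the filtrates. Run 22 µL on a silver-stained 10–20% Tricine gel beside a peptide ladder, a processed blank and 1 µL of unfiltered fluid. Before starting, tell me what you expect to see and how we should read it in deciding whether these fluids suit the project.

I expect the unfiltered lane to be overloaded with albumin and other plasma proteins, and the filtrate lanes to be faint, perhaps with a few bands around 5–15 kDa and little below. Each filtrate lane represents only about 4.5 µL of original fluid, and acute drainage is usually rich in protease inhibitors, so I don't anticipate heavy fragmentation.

That is only a guess about the fluid, though. Would a peptide-rich sample look any different if its peptides never crossed the filter? Anything clinging to retained protein or to the membrane would be lost equally in both duplicates, and the blank would not show it.

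Whether 6 M urea prevents such losses cannot be worked out from the recipe. Limited experimental evidence with wound fluid indicates that urea alone gives few bands, while surfactant or acid added before filtration gives a richer pattern. Reduced binding is the suggested cause, but it is unproven. Mass spectrometry of the same filtrate cannot recover what stayed behind.

I therefore expect sparse lanes and will reject no donor on them. I will first split one fluid between urea alone and urea with 0.05% RapiGest, and run the filtrates side by side. If RapiGest enriches the pattern, extraction was limiting, and I will screen all six donors with it, judging suitability by reproducible, broad staining above a matching blank.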